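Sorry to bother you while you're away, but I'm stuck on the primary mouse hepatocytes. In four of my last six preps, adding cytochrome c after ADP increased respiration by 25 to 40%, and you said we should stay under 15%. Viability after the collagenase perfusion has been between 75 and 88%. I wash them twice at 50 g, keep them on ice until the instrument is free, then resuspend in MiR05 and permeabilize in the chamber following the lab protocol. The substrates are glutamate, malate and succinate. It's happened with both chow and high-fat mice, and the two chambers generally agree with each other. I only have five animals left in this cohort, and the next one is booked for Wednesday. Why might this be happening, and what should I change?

My first suspect is too much permeabilizer, presumably digitonin, damaging the outer mitochondrial membrane. A fixed dose can be fine for one prep and excessive for the next. These are the causes I'd consider, in order:

1. The detergent dose is too high. With succinate, rotenone and ADP present, titrate from about a fifth of your usual dose and use the lowest that gives maximal flux. Keep cell density fixed, around 0.1 to 0.2 million per mL.
2. The cells deteriorate while waiting. Have the instrument calibrated before perfusion and aim to run within an hour. Hold them in medium with BSA, and transfer to MiR05 only at the last moment.
3. The isolation injures them. Viability of 75% is marginal, and mitochondria in leaky cells can become calcium-damaged. Keep the perfusate at 37 °C, stop digestion as soon as the liver softens, and use wide-bore tips. Below about 85% viability, spin through 40 to 45% isotonic Percoll at 50 to 100 g for 10 minutes. Fatty hepatocytes can float, so for this cohort try about 25% and treat both diets alike.

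Before Wednesday, compare the six cytochrome c responses with waiting time, viability and detergent per viable cell. Check whether the bad runs share a detergent stock, too.

On the day, titrate immediately, then compare the usual and titrated doses side by side, adding 10 µM cytochrome c only once the ADP rate is flat, since a rising trace inflates the response. If only the usual dose fails, it's the detergent. If both pass but an aliquot held on ice for two hours fails, it's the wait. If both fail straight away, suspect the isolation and try the Percoll-cleaned cells.

Use a spare mouse for this if possible, and postpone the remaining cohort animals if it still fails. Keep the four affected runs flagged, as their rates after cytochrome c may still give approximate capacities.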